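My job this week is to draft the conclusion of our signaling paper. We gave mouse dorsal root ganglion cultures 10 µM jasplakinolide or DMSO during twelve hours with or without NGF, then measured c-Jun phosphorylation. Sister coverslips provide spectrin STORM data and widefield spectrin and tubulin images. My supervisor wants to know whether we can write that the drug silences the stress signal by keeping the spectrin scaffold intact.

The word "intact" needs two measurements. Withdrawal scrambles spectrin but leaves it covering the axon. This dose holds the pattern in most places while emptying some stretches, so good rings alone cannot justify our sentence.

I will outline axons using only tubulin, staying distal. Healthy proximal axons seem poorly periodic, although the evidence is slight and I should check ours.

For coverage, I will threshold spectrin against background and calculate the fraction of tubulin centerline that is positive, confirming that tubulin stays continuous and focused through gaps. For order, I will autocorrelate 1,900 nm segments in 10 nm bins, average by axon, and take the 190 nm peak minus the 95 nm trough, with and without empty segments.

Our NGF-plus-drug group will show how much coverage the drug itself costs, which matters because that effect is known from only one system and dose.

If coverage falls while order holds, I will write "preserved periodicity with patchy spectrin loss." Neither outcome proves causation. I will also propose testing 1 µM, which can block c-Jun phosphorylation but is not known to avoid gaps.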